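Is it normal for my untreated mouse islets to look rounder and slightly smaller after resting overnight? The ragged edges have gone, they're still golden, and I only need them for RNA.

Yes, that's normal. Islets round up and compact overnight as they recover from digestion and shed attached exocrine tissue and damaged cells. Smooth and golden is what you want, so go ahead and harvest.

1. Handpick them into an RNase-free tube, leaving any with large dark centres. Around 50 to 100 is usually plenty for qPCR.
2. Rinse once in cold PBS, spin briefly at about 200 g, and remove the liquid.
3. Immediately add 350 µL of RLT with beta-mercaptoethanol, or your kit's equivalent, and vortex until no islets remain visible.
4. Extract on a micro column with DNase treatment and elute in about 15 µL, or store the lysate at minus 80 °C.

Keep the resting time consistent between preps, because culture itself changes gene expression.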